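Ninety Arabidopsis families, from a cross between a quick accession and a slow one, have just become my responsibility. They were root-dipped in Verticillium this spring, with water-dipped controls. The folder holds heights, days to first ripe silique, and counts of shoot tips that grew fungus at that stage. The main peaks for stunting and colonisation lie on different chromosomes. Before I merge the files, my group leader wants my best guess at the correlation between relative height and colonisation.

The peaks tempt me to say zero, but this cross also segregates for development time, which both traits can track. Slow families are likely to retain less height and to harbour less fungus. Two negative correlations, each a little over one half in size, multiply to about +0.3. That is my guess: a loose trend in which the healthiest-looking families are the more colonised.

To test it, I need H, mean inoculated height over mean control height, and C, the percentage of positive tips. Maturity time, D, must come from the water-dipped plants, as infection accelerates slow families more.

I will find x = r(H,D) and y = r(C,D), and set xy beside the observed r(H,C). Then I will bootstrap families for an interval on the partial correlation, [r(H,C) − xy] / √[(1 − x²)(1 − y²)]. If little remains, timing is a plausible explanation, though unproven.

My guess has a thin basis and may not suit this cross, so I will also request a winter repeat.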